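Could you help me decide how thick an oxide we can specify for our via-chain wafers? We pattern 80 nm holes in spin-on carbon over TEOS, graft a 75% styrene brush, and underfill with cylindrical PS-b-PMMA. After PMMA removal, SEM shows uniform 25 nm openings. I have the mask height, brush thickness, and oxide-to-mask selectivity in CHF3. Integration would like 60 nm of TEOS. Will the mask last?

Most people would subtract a brief brush descum from the mask height and multiply by the selectivity. That may badly overstate your margin, because you could have tens of nanometers of polymer to remove first.

A styrene-rich brush can give PS-wetting carbon walls and still leave TEOS attractive to PMMA. PMMA blocks then spread over the floor, with their PS halves forming a plug beneath the central cylinder. Wet development leaves it in place, and your SEM images cannot exclude it.

Start by establishing both preferences. Coat brushed and unbrushed blankets of each material with lamellar PS-b-PMMA at 1.25 times its period, anneal, and examine them optically. Provided PS occupies the air interface, islands show PS wetting and holes show PMMA wetting. That interface becomes nearly neutral when hot, so use unbrushed oxide as the known PMMA-wetting case. If brushed TEOS matches it and brushed carbon does the opposite, plan for a plug.

Next, section developed templates for TEM and measure from the bottom of the opening to the oxide. Use your own geometry, fill and brush bake, because a borrowed thickness will not be reliable.

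Then work through the budget:

1. Oxygen time equals residue thickness divided by the in-hole rate of your directional plasma, plus overetch.

2. Remaining mask equals starting height minus the product of that time and the mask's oxygen erosion rate. Check both the PS and the carbon.

3. Maximum oxide depth is roughly the limiting mask thickness times its selectivity. It must exceed 60 nm with room for oxide overetch.

Finally, run both etches, strip, and verify opening and diameter before committing the lot. A thick plug can still transfer well once cleared. If the budget fails, try making the floor neutral or PS-wetting, but section it again, as that remedy has only simulation behind it.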